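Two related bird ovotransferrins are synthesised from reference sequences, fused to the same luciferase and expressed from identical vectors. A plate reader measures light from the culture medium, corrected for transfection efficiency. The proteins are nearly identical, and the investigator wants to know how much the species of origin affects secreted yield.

Usually the signal ratio is read as the species effect, which assumes correct references. Synthesis copies whatever was recorded, so:

observed ratio = species effect × reference error effect.

Matched vectors cannot cancel the second factor, and high identity cannot bound it. RefSeq rhesus lymphocryptovirus gH, admittedly one example, expresses poorly because a probable in-frame assembly error near residue 614 alters several residues, including a cysteine. Therefore, check every residue against independent sequencing and homologues. Correct any unsupported segment, measure original over corrected signal to estimate its effect, and compare species using confirmed sequences.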